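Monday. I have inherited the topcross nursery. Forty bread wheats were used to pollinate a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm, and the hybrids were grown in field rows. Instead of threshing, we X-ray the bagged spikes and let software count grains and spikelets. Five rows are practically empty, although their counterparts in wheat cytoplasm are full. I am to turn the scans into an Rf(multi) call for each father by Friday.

What can I actually call from these images? The filled rows show restoration. The empty ones tempt me to write "nonrestorer", but a father with a working allele can give a barren F1 whose offspring set seed normally, still with just one 1BS. Rescanning would only confirm that the spikes are empty. Do the full counterparts help? They tell me that the cytoplasm is involved, without pinning anything on 1BS.

So I need another generation. I will resow those five hybrids and pollinate them with the 1RS.1BL maintainer, which preserves the cytoplasm and leaves the father as the sole source of intact 1BS. Markers should identify about half the progeny as 1B + 1RS.1BL. I will bag and scan those beside a known one-copy restorer, the sterile tester and wheat-cytoplasm checks.

If they match the one-copy check, at around two grains per spikelet, the allele works. I think that likeliest, though the evidence is slim and the cause unknown. Any family that stays empty gets further backcrosses and a second tester. Friday's table will list those five as "unresolved".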